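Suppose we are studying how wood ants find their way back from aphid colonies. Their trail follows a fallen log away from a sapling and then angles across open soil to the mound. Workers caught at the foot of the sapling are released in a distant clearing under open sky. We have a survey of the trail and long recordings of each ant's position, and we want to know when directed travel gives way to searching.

Begin with what could generate a turn. An ant starting to search turns, but so does one changing to her route's next leg. Harvester ants can make that change without pheromone or familiar views. The evidence covers only one species, so in wood ants it needs testing.

Distance cannot separate these causes, because a switch may come at only 40–80% of the first leg's length. Direction can, because switching ants should share a bearing while searching ants should scatter. The procedure follows from this difference.

1. Predictions come from the route, so translate it until the capture point lies on the release point. A leg of length L and width w fixes its inbound bearing to within ±arctan(w/(2L)).

2. Each turn could begin a new behaviour, so break paths at turns above 60° lasting at least 20 cm. Take every heading θ from its segment's own origin.

3. Shared directions add while scattered ones cancel. For n ants, calculate r = √[(Σcos θ)² + (Σsin θ)²]/n and Z = nr² for each successive segment. Z above about 3 indicates direction at the 5% level. Lower values fit search, or too small a sample.

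4. A directed segment needs a target. Compare its mean's 95% confidence interval with the bearings of both legs, the bend, the mound and the release point. The next leg implies retracing, the release point suggests backtracking, and an unmatched direction remains unexplained.

5. At the bend, the next leg points at the mound, but from an early turn the two bearings diverge. Calculate atan2(eastward offset, northward offset) from each turning point to the fictive mound, and compare it with observed headings in a paired circular test.

6. Either the bend's cues or the walk could trigger switching, so separate them before displacement. Give some ants from the sapling 20 seconds at the bend, and have others walk the outer leg's first half twice. Switching only in the walkers implicates path integration.

Search is therefore assigned only after the post-turn headings have been examined.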